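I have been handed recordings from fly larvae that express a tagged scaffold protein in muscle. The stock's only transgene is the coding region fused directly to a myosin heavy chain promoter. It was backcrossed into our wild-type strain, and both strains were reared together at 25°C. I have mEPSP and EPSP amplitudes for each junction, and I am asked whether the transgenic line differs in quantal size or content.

My first question is which animals supply the baseline. When muscle expression depends on Gal4, the driver alone can shrink minis and push release up, particularly after warm rearing. Wild type is then a misleading reference, and a larva that has lost compensation can appear normal in quantal content.

Here the promoter drives the scaffold directly. These animals carry no Gal4, so there is no driver offset to measure, and the backcross strain is the right control. They also grew at 25°C, so I have no reason to schedule a cooler repeat.

I will go ahead with the ordinary analysis. After checking resting potential and input resistance, I will divide mean EPSP by mean mEPSP for each junction. I will then compare both amplitudes and quantal content between the two strains, allowing for junctions that came from the same larva. Smaller minis with a preserved EPSP would indicate compensation, while normal minis with a smaller EPSP would indicate reduced release. I will report each difference from wild type with its confidence interval.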